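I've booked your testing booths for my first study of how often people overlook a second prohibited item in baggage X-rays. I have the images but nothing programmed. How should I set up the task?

I'd build a 45-minute click-to-mark search task in PsychoPy Builder.

1. Pilot the items alone, aiming for about 90 percent detection for easy ones and 60 to 70 for hard ones.
2. Start with 200 trials: 50 empty, 50 easy only, 50 hard only and 50 with both. Counterbalance bags across conditions so that clutter and position match.
3. Tell people that bags contain zero, one or two items. Promising at least one keeps them searching until their first find, which can raise lone-item detection and exaggerate the second-item drop. Have them click any they find, then press Done, within 15 seconds. Never end the trial at the first click.
4. Show example items and give 12 practice trials with feedback, then none.
5. Log every click's position and time, plus the Done time.

Compare hard-item detection after an easy find with detection alone, reporting both rates and your exact instructions. Run two colleagues through, including the analysis, before your booking.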